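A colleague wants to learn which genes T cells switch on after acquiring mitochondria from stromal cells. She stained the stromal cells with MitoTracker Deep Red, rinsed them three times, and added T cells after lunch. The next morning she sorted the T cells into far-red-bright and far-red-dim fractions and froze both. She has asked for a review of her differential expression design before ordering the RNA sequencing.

Hold the order, because the fractions may not represent cells with and without donor mitochondria. Freshly stained donors go on shedding dye despite rinsing, and T cells take it into their own mitochondria. The bright fraction could simply contain cells with more mitochondria or a higher membrane potential. No statistical design can repair that misclassification.

Repeat the sort using donors stained a day ahead. Label the attached stroma at 100 nM for 20 minutes at 37°C, rinse with PBS, and wash five times with growth medium. Then leave them in dye-free medium for 24 hours, which is the essential change. Discard that medium, harvest, and wash the pellet twice before adding T cells.

In parallel, separate identically prepared donors from T cells with a 0.4 µm insert for the whole incubation. Compared with an unstained-donor control, these T cells should show almost no extra positives and no median shift. Check this on the sorter, since the interval comes from limited microscopy work and cytometry may see fainter leakage. Sequence once this passes and imaging shows discrete labeled mitochondria inside sorted cells.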